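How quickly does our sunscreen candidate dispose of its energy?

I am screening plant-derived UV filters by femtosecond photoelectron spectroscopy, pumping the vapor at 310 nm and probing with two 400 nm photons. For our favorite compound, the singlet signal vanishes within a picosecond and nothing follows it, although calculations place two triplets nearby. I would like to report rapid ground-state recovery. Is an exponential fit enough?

Best answer: A long-lived triplet could give the same empty spectrum. Removing its excited electron leaves its hole behind, and your photons may be unable to reach the resulting cation state.

Calculate each state's configuration and its gap to the cation with the same hole, both at the excited state's geometry. Pay particular attention to triplets with no low-lying singlet counterpart. Gaps near or above your total 6.2 eV mark possible blind spots. That is only a prediction, so check using extreme-ultraviolet ionization or transient absorption pumped at 310 nm before claiming recovery.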